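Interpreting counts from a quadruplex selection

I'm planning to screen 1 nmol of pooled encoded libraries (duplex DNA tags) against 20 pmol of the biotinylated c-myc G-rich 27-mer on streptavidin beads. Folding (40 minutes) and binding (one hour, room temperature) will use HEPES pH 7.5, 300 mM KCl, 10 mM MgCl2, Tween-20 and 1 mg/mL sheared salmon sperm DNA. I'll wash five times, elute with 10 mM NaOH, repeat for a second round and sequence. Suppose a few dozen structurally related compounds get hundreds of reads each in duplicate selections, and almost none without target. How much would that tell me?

An encoded selection counts the tags that stay with the target through washing, so reads report retention. In 300 mM KCl, the c-myc 27-mer should fold into very stable, mainly parallel quadruplexes, and ligands can stack on their exposed G-tetrads.

With a DNA target, the natural question is whether the tags themselves could be captured by base pairing, since related compounds also share stretches of code. That would need an exposed C-rich tag strand and an unfolded target. Your tags are duplex, the target's guanines are tied up in tetrads, and the usual covalently linked tag strands snap back together once the alkaline eluate is neutralised. Tag capture is therefore an unlikely explanation. The salmon sperm DNA, at very roughly several hundred times the target's mass in a 100 µL selection, also competes strongly for ordinary duplex binders.

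Your result would be good evidence for a real family of ligands for the folded c-myc sequence. Duplicate enrichment argues against sampling noise, the empty no-target selection argues against bead or streptavidin binding, and the shared structure points to the likely binding motif. It also suggests a preference over duplex DNA.

The counts won't give affinities, because synthetic yield and amplification also affect them, and they don't address selectivity among quadruplexes. Resynthesise a few representatives without tags and measure binding by SPR against c-myc, a duplex and another quadruplex.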